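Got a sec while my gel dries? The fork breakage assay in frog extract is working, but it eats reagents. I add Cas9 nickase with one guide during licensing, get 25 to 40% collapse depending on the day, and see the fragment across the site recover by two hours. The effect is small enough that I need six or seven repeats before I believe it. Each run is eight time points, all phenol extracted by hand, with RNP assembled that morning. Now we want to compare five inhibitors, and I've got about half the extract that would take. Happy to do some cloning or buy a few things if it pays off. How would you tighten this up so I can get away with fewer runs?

Raise the collapse fraction with nicks protected from resealing by Tet repressor (TetR), which gives near-complete collapse and allows repair when forks converge. Extra Cas9 targets can suppress the recovery you're measuring, possibly because Cas9 stays bound.

1. Clone six tet operators alternating with five same-strand Nb.BsmI sites, repeating every 23 bp. Nick and gel-purify one large batch.
2. Prebind TetR for an hour and add it to the extract too. Omit it for the no-collapse control.
3. Pool your extract, halve reaction volumes, and run all five inhibitors beside one vehicle control, three times.
4. Sample only peak collapse, mid-recovery and two hours. Keep phenol unless proteinase K and SPRI beads recover the large repair products, which spin columns lose.

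Spend one small run validating this. Count slightly shortened fragments too, since repair often deletes repeats. Normalize repair to each condition's collapse and total replication, so slower forks don't masquerade as failed repair. With collapsed fraction f, expect 1 − f/2 of control signal without repair.

If you need Cas9, keep one site. Try nicking in buffer for 20 to 30 minutes at 37°C before licensing, confirm conversion to open circles, and freeze single-use RNP aliquots.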